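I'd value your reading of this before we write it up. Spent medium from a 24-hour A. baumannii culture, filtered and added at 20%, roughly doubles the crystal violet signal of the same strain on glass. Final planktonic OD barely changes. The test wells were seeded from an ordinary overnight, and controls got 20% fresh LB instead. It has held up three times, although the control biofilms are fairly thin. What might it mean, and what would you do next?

My best bet is that the effect is real but reflects a change in the medium. Your control gets 20% fresh LB while the test gets depleted, probably alkaline broth, and nutrient or iron limitation can increase attachment without changing final OD. Next likeliest is that carried-over polysaccharide, DNA or vesicles coat the glass or bind the dye. Quorum sensing through AbaI/AbaR is plausible, but these data don't yet single it out.

If your overnight was shaken, that could explain the thin controls, as shaken starters tend to give less biofilm on glass than static ones at the same OD. AHL signals accumulate mainly in static culture, so filtrate from an unshaken donor might supply what your inoculum lacks, though that link is unproven.

I'd do the following, running the first three together:

1. Compare spent medium with 20% fresh LB, 20% saline and LB adjusted to the test mixture's pH. Also try spent medium replenished with concentrated LB nutrients. If saline or pH reproduces the increase, or replenishing removes it, medium conditions are the likely explanation.
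2. Incubate glass in 20% filtrate without cells and stain it, and plate some filtrate to confirm sterility. With thin controls, a little background could account for much of a doubling.
3. Count CFU recovered from rinsed glass and look at parallel coverslips under the microscope. This separates more attached cells from more stain per cell.
4. If the effect survives, try 5, 10, 20 and 40% filtrate, and test glass presoaked in filtrate and then rinsed. Activity after presoaking points to a conditioning film.
5. Test filtrates from static and shaken donors on static and shaken starters, matched for age and seeding OD. A boost mainly from static filtrate on shaken starters would fit replacement of a missing signal.
6. Split the filtrate with a 3 kDa spin filter. Follow retained activity with DNase, proteinase K or heat. If it passes through, test an AHL lactonase or filtrate from an abaI mutant, with rescue by synthetic 3-hydroxy-C12 homoserine lactone.

Use independently prepared filtrate batches, especially if your three repeats shared one, and report blank-subtracted absorbances alongside the fold change. State whether the starter and donor cultures were shaken.

If you need to write it up now, you can say that cell-free spent medium increased crystal violet staining about twofold relative to fresh LB, with little change in final planktonic density. I'd wait for the first three checks before calling it stimulation of biofilm by a secreted factor.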